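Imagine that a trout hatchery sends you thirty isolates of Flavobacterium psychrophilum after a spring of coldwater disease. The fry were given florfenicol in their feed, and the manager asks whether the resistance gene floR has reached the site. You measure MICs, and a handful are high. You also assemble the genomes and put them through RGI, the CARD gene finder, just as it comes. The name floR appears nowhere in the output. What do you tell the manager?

If you say there are no carriers, you may have missed every one. RGI shows you Perfect and Strict hits, and Strict means clearing a bitscore set for that particular gene. The bar can be so high that a complete floR, about 99% identical to the reference, falls short. It is labelled Loose, and you never see it. If your carriers share that variant, they all vanish together.

So run it again with `--include_loose`. You will get a flood of distant matches, which you sort by identity. Start by keeping those with at least 80% identity and 80 to 120% of the reference length, and make sure the alignment covers most of the reference. Those numbers are unvalidated, so look for a gap between your candidates and the background.

Next, give every assembly to ResFinder, allowing imperfect matches. Count intact genes that both tools support, and align the disputed ones yourself. Compare with your MICs, remembering that gene and phenotype can disagree. And if you still find nothing? Tell the manager "not detected", and state your versions and thresholds.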